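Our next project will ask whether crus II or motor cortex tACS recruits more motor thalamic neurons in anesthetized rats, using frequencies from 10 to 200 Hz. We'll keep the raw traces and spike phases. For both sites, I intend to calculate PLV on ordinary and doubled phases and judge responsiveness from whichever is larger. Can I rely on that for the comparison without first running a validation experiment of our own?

Yes, because doubling aligns opposite phases as a matter of arithmetic. Cerebellar stimulation often produces two opposite peaks in this preparation, especially at 80–125 Hz, and their cancellation in ordinary PLV would shortchange that site.

For both sites and all frequencies, calculate |mean(exp(iθ))| and |mean(exp(2iθ))| from each cell's N phases θ. Require the larger to exceed 4.2/√N, a usable, conservative cutoff even if it is not proven optimal. Whenever a cell passes with the doubled score higher, confirm that waveforms and residual artifact are clean across phases. Then compare the responsive fractions at matched spike counts.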